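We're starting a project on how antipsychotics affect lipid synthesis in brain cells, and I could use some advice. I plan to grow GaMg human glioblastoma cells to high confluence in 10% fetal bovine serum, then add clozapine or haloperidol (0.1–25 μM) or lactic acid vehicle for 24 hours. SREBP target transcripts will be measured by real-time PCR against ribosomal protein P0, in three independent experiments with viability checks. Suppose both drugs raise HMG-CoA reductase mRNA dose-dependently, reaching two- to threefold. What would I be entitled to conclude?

Let's start with what we would have on the board: two chemically different drugs, each raising a classic SREBP-2 target with dose, against matched vehicle in viable cells. For normalisation alone to explain that, P0 would have to fall by half to two-thirds, which is unlikely and would show in its raw threshold cycles.

Next we ask whether this could be peculiar to a tumour line. Glioblastoma cells do have altered growth signalling and cholesterol handling, but to explain the result away, the response would have to depend on those alterations. Both drugs are lipophilic weak bases that accumulate in lysosomes and can hinder cholesterol delivery to the endoplasmic reticulum, and haloperidol can also inhibit late steps of sterol synthesis. Either action releases SREBP-2 through feedback machinery that normal cells share. We might see a different magnitude in astrocytes or neurons, but a tumour-only response is unlikely.

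Then we consider dose. The upper concentrations exceed therapeutic plasma levels, modestly to substantially for clozapine and by hundreds of times for haloperidol. Brain accumulation narrows that gap, but we cannot assume equivalent exposure in patients.

So we can conclude that both drugs really do induce HMG-CoA reductase mRNA in GaMg cells, consistent with SREBP activation, especially if the other targets rise too. We can reasonably predict a similar response in non-tumour brain cells. To extend the claim to lipid synthesis in the brain, we would next measure SREBP-2 cleavage and labelled acetate incorporation, including in primary astrocytes.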